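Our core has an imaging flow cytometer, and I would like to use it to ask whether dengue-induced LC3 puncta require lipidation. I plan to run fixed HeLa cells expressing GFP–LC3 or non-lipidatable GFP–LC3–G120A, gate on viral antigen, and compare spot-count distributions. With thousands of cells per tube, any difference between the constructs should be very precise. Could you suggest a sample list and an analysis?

A G120A spot count in dengue-infected HeLa cells depends on the genetic background. It is very low in wild-type cells, but in ATG5 knockouts, which cannot lipidate LC3, the mutant and the normal reporter both form puncta. Collecting more wild-type events would only make you more confident of the wrong conclusion.

Prepare twelve tubes per replicate by crossing parental and knockout cells with the two reporters and with mock treatment, dengue or two hours of starvation. Verify beforehand that the knockout produces no LC3-II after 50 μM chloroquine. Starvation should shift the distribution only for parental cells carrying normal GFP–LC3.

Gate on focused single cells within a common GFP intensity window, and keep one spot mask for all tubes. From each infected mean, subtract the mock mean for that same line and construct. Include p62 and target-membrane stains to separate aggregates from recruitment, using companion confocal slides if the overlap is hard to resolve.

If infection brings both reporters onto the target membranes in the knockout, report that dengue recruits LC3 in those cells without lipidation.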